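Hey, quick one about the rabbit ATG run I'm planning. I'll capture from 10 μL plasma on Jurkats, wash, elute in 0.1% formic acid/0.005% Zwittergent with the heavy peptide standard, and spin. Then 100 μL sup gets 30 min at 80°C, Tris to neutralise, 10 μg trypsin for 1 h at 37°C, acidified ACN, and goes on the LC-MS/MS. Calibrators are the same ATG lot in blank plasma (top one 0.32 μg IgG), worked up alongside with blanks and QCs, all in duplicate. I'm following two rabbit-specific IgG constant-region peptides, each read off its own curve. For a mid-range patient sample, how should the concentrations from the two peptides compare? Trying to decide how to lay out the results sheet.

Both peptides come from the constant region of the same captured IgG, so each scales with the amount of ATG eluted. Reading each off its own curve takes out differences in yield and MS response.

An hour of trypsin might release one less completely than the other, but that would only separate the results if patient samples digested differently from calibrators. Here both contain rabbit ATG that has been washed, heated and digested side by side. You also have about 30 times more trypsin by mass than the IgG in your top calibrator, so the fraction released shouldn't vary across the range. Any shortfall is built into each curve.

The two concentrations should therefore agree within assay precision, roughly 15% at mid-range, even if the raw peak areas are quite different. I'd use one row per sample, with duplicates, mean and CV for each peptide, then their percent difference. Choose one peptide beforehand as the reported value, keep the other as confirmation, and flag differences above about 20%.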